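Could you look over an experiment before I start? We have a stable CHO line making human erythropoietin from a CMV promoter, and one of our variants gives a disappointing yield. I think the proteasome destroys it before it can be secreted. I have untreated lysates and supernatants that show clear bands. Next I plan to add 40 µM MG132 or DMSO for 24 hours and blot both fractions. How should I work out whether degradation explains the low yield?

Most people would compare the two lanes and expect a stronger band with MG132, trusting CMV to hold production steady. A constitutive promoter does not protect the transcript, however. After a day at such a high dose, the mRNA can fall and the protein can drop severalfold in both cells and supernatant.

At steady state, cellular protein is roughly t × m / (d + s), where m is mRNA abundance and t, d and s are the translation, degradation and secretion rate constants. If most protein leaves by secretion, blocking d gains little, while losing m costs you proportionally. The first two steps therefore matter most.

1. Pilot 1–10 µM for 2–8 hours against matched DMSO. Take the mildest condition that builds up polyubiquitin while preserving viability and erythropoietin mRNA. Concentrate faint supernatants before considering a longer incubation.
2. Run RT-qPCR for every condition you blot. Include DNase treatment and controls without reverse transcriptase, since the integrated construct also amplifies. Confirm stable reference genes at equal RNA input, then calculate 2^(−ΔΔCt), where ΔΔCt is the treated target-minus-reference Ct difference minus that of the vehicle.
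3. Quantify lysate, supernatant and insoluble pellet, so that you can tell relocation from loss.
4. Compare the protein and RNA fold changes. If both are down, the blot leaves degradation unresolved, and you need a short chase.
5. Test an unrelated reporter in the same vector. A fall in its mRNA suggests a promoter-level or global effect. Any NF-κB explanation needs IκBα and nuclear p65 measurements, because NF-κB mRNA does not show activity.
6. Repeat with epoxomicin. Slower protein loss with both inhibitors in viable cells supports your idea.

These are precautions based on narrow evidence that has not excluded toxicity. MG132 raises CMV expression in some systems, so let your pilot establish the direction.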